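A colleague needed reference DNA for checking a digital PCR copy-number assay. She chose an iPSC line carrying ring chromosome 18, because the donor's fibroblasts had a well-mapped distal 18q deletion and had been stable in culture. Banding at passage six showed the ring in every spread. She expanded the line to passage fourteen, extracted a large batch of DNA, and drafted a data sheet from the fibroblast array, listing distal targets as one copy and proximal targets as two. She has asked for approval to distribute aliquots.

The data sheet should wait until this batch has been measured. Sister chromatid exchange can leave rings interlocked or dicentric, and the resulting breakage can remove or duplicate large segments. What remains may still look like a ring, so neither the banding nor the stable fibroblasts establish the values. Her proximal targets could be nearer one copy. Her distal targets could have returned to two if cells lost the ring and duplicated the normal homologue.

She should run a SNP copy-number array on an aliquot of the passage-fourteen DNA and compare it with the donor profile. Each segment's log2 ratio L gives mean copy number C = 2 × 2^L, with noise and compression calibrated against regions of known dosage. Only segments fitting one or two copies within noise should serve as those standards. Intermediate segments should be excluded and gains listed separately.

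She should also look for two copies with chromosome-wide loss of heterozygosity, which indicates isodisomy, and for trisomy 12 or 17, which could affect her reference locus. Every later expansion needs its own array.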